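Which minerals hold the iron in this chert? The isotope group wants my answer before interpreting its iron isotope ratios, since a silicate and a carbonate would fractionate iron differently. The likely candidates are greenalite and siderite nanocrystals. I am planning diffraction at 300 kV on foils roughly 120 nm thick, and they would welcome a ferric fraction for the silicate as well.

I should not name grains from their opening patterns, where quartz and double diffraction can supply misleading spots. The workable route is to irradiate until the quartz spots fade and then record. Both candidates are reported to keep diffracting after quartz stops interfering, though that may not extend to every chert.

So I will sacrifice one grain of each to a timed series at unchanging tilt and flux. If their own reflections persist once quartz is a halo, with no altered or extra spacings, I have my working dose. If not, I will use low-dose nanobeam patterns from grains crossing the full thickness.

For greenalite I need a view showing the 7.2 Å layers and the approximately 23 Å superlattice. I will back that with X-ray spectroscopy on grains spanning a foil of about 70 nm.

The ferric fraction dictates my order of work, because the exposure might change valence without changing the pattern. I will reserve fresh grains for valence, save what I need from the quartz, and only then clear its spots and index the iron carriers.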